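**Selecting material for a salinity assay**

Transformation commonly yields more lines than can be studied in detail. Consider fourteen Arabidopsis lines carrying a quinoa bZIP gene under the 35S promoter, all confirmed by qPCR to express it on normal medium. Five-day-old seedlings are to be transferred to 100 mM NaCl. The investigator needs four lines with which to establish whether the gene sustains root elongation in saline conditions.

Rank the lines by their expression on salt. A transcript abundant on normal medium can dwindle under stress despite the 35S promoter, masking real tolerance. Because the frequency of this effect is unknown, each construct needs checking.

Transfer all lines and wild type to salt and control plates, harvesting at least three independent pools each during the elongation period. Using references unaffected by salinity, compute ΔCt = Ct(transgene) − mean Ct(references). Select the four lowest salt values, and record retention as 2^−(ΔCt on salt − ΔCt on control). Poor retention across lines makes a negative assay inconclusive.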